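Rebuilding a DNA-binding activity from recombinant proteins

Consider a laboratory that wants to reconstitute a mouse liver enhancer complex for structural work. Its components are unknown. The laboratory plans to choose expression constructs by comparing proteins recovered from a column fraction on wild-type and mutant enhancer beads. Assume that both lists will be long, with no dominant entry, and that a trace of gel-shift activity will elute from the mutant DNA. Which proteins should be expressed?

Such lists arise because DNA beads collect many incidental proteins, while even mutant DNA can retain a little of the specific factor. Removing all shared entries may therefore remove an essential subunit and doom the reconstitution.

The control can instead be depleted beforehand. Incubate half the fraction with each bead type, then transfer each supernatant to fresh beads of the opposite type. Wash and elute with 1 M KCl. The final mutant beads receive little factor, since wild-type beads have already captured much of it. For the fly factor Elba, this gives manageable lists, perhaps through early removal of sticky proteins.

Subtract the final control, rank by spectral count, and express the leaders. Assay mixtures as well as individual proteins: Elba binds only when all three subunits are present. Verify the assignment by competition and supershift of the native complex.

Whether liver extract gains anything over a single pass must be settled in a pilot. Using equal bead volumes, compare all four eluates by silver stain and gel shift. Choose constructs from a scaled-up cross if it preserves most wild-type activity with less background or control activity, and otherwise retain the single pass.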